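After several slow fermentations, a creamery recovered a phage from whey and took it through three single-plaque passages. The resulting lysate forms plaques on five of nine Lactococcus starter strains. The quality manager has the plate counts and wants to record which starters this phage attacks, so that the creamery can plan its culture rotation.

Sequence the tested lysate and examine it by electron microscopy before assigning all five starters to one phage. A plaque needs only one phage able to grow, and two can persist through repeated picking. The observed range is then hosts(A) ∪ hosts(B), meaning every strain either infects. Plate counts alone cannot split that set, so assemble reads de novo, inspect every well-covered contig, and look for distinct particle sizes. If two phages have clearly different tails, pair genomes with particles provisionally using tail length ratio ≈ tape measure gene length ratio. Until checked, record the range as the lysate's.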